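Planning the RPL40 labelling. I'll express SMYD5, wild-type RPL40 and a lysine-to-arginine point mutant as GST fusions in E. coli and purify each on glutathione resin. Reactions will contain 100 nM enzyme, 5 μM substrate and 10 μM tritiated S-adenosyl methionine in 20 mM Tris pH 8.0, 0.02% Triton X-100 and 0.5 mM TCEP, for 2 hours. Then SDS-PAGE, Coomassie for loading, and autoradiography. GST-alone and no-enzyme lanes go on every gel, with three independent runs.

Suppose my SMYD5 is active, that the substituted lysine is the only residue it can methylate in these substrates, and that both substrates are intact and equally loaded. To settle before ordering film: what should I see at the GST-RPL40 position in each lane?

Let's start with what this assay grew up on: histones and their tails, which offer an exposed lysine, hold the methyl label through boiling, and run well away from the enzyme. Do we have those properties? RPL40 normally sits in a ribosome, but we're supposing that SMYD5 can methylate this lysine in the free fusion. Methyl-lysine survives SDS-PAGE, and our substrate runs at roughly 32 kDa (about 41 if we keep the ubiquitin portion), well clear of any automethylated GST-SMYD5 near 75 kDa.

We also rely on the enzyme preparation containing just one relevant activity. Could a bacterial methyltransferase tag along? To mislead us, it would have to survive affinity purification, work as a trace contaminant of 100 nM enzyme, and recognise a protein that E. coli doesn't have. That is unlikely, and modifying our mutant visibly would also require it to accept another site.

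Then there's detection. Tritium's weak beta particles barely escape a gel, so we need fluorography. With that in place we have ample material: a 20 μL reaction holds 100 pmol of substrate, and labelling even a few percent should be readable with high-specific-activity SAM.

So we should see a clear band at the GST-RPL40 position with SMYD5 plus wild type, and none with the arginine mutant, despite matching Coomassie bands. That position should also be blank in the no-enzyme and GST-alone lanes. Let's order film suited to fluorography along with an enhancer, photograph the Coomassie first, and expose the dried gel at −80 °C for days to a couple of weeks.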